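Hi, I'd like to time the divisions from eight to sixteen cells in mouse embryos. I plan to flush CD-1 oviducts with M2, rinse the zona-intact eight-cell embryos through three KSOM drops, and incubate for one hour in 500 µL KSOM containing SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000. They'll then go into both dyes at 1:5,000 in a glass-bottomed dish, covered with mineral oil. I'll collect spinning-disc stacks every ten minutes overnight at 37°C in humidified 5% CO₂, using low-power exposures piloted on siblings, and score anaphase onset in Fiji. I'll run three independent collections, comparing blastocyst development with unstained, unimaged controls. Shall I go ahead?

Between the oviduct and the microscope, these embryos mainly need stable temperature, pH and osmolality. M2 holds its pH in air during collection, and three rinses limit carryover into KSOM. With the usual equilibrated medium and incubator staining, 500 µL should change little in an hour. Overnight, the oil and humidified 5% CO₂ protect against evaporation and alkaline drift.

The dyes are the more specific concern. A DNA-binding probe can delay mitosis, particularly under illumination, and an actin probe can stabilise filaments needed for compaction and cytokinesis. However, the higher concentrations last only an hour, the maintenance doses are low, and you have piloted the exposures on siblings. Your unstained, unimaged controls test the combined burden of dye and light. Normal blastocyst formation would not exclude a small delay, but it would argue against substantial disturbance.

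Signal could also fade as the cells export dye or some partitions into the oil. The zona is no real barrier to these small molecules, and loading first and then keeping both probes in the medium should offset losses. Condensed chromosomes are also a bright, compact target, and serious fading would be evident in the movies, so it is unlikely to give you wrong times unnoticed.

Ten-minute stacks will sometimes miss the first moment of chromosome separation, but the last metaphase frame and first separated frame still bracket it. That suits divisions spread over roughly a few hours, although blastomeres dividing within one interval will be tied. Because the embryos are already at eight cells when collected, you will obtain division times and their spread, but not the full length of that cell cycle.

I would go ahead as planned. I am fairly confident that this will time the divisions to within about one frame, with a small remaining risk that labelling shifts them slightly relative to untouched embryos.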